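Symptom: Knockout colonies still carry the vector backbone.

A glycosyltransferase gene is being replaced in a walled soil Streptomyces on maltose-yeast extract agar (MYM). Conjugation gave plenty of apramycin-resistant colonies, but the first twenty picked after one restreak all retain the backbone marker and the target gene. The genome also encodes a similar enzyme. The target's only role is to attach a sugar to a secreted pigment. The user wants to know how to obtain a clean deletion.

Stay on MYM and screen further, because second crossovers are often uncommon. Routine agar can hide viable mutants when the deleted gene builds peptidoglycan and a backup must take over, as with murG in Kitasatospora viridifaciens, where high-sucrose recovery medium is needed. This enzyme only decorates a pigment, so its loss leaves wall synthesis intact. Allow one or two rounds of sporulation without antibiotic, plate for single colonies, and test a few hundred for apramycin resistance with backbone sensitivity. Confirm by PCR that the target is gone.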